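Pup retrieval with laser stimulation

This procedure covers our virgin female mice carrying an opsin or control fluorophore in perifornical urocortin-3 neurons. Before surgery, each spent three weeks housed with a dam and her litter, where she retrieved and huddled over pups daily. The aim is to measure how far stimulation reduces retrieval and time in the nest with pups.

Retrieval scores arise from an animal's past experience and her present neural state. In pup-naive females, an unstimulated first test can teach parenting that masks later suppression, so stimulation must come first. These females already have weeks of caregiving behind them, so ordinary baselines are appropriate.

1. Habituate mice to the room and tether, so that novelty does not delay retrieval.
2. Record daily baselines until performance is steady, giving each mouse a reliable reference.
3. Counterbalance laser ON and OFF sessions to separate stimulation from day effects. Illuminate controls identically to account for light and heat.
4. Present two young pups opposite the nest for five minutes from first contact, keeping sessions comparable. Stop at any bite to protect them.
5. Score retrieval and nest time. Censor non-retrievers' latencies, since dropping them hides suppression.
6. Compare ON minus OFF between groups, checking locomotion, expression and fibre placement for alternative explanations.
7. Report the housing history, because the result applies to experienced females.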